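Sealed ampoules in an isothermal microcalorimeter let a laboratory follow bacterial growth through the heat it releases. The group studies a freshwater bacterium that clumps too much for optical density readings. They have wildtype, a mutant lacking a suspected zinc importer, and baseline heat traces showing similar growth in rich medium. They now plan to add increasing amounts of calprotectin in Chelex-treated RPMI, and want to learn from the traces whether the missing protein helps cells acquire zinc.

Heat flow is roughly active biomass multiplied by heat output per unit biomass. Biomass, in turn, is restricted by the scarcest necessity. Calprotectin makes both zinc and manganese scarce, whereas the importer would help only with zinc. If manganese runs out first, both strains give weak traces, however different their zinc uptake. Simply keeping all metals low can thus conceal the defect. The main ampoules need surplus manganese and no added zinc.

1. Supplement the treated RPMI with 0.1 mM CaCl₂, 1 mM MgSO₄ and 10 µM FeSO₄. Add MnCl₂ to reach 25 µM in the finished ampoule.
2. Verify the surplus. One heterodimer binds one manganese, so µM bound is at most the dose in µg/mL divided by 24. A 0–400 µg/mL series removes up to about 17 µM.
3. Combine four volumes of medium with one of calprotectin in 20 mM Tris at pH 7.5, 100 mM NaCl, 10 mM β-mercaptoethanol and 3 mM CaCl₂. The resulting 0.7 mM calcium promotes tight binding.
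4. Dilute overnight cultures 1:20 in unsupplemented treated RPMI. After one hour, inoculate at 1:50, keeping headspace equal.
5. Prepare companion series with neither metal, 25 µM zinc only, and both.
6. Examine the raw traces. Take cumulative heat at about 10–12 hours, or earlier if oxygen runs short, and divide by that of the same strain and medium without calprotectin. Quote an IC50 only from a converged fit.
7. Add minimal zinc only if a strain fails in the manganese medium without calprotectin.

An importer mutant should fall behind with manganese alone and recover with zinc. Rescue alone proves little, because excess zinc also occupies calprotectin's manganese site. Confirm in rich medium with about 10–25 µM TPEN, including zinc rescue and complementation.

Support for this design is narrow and reports are mixed. Use trial ampoules to check doses, timing and manganese tolerance.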